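A biologist purifying bacterial viruses would naturally assume that one density band, full of identical-looking particles, holds one kind of phage. It can hold two, since neither test distinguishes particles of similar density and shape. Why they also stay together when single plaques are repeatedly picked is unknown, but sequencing exposes them. Looking alike by one measure is weak evidence of being one thing.

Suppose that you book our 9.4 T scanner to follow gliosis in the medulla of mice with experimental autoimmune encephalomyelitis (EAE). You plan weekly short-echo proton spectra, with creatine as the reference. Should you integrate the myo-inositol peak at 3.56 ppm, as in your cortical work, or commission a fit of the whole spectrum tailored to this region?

Integration treats one window as one substance, and so hands the whole signal to whatever you expected. The peak is your density band, and its possible second occupant is glycine, a transmitter in brainstem as well as cord. You could overestimate myo-inositol and report gliosis without evidence.

We advise the tailored fit. In mouse lumbar cord, glycine appears to dominate the peak and more plausibly explains its increase in EAE. The medulla needs its own check. Put both metabolites in the basis set, fit to 4.2 ppm, and see whether removing glycine worsens the residuals at 3.45–3.65 ppm. Be prepared for myo-inositol to be unmeasurable, and reserve tissue for glial staining.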